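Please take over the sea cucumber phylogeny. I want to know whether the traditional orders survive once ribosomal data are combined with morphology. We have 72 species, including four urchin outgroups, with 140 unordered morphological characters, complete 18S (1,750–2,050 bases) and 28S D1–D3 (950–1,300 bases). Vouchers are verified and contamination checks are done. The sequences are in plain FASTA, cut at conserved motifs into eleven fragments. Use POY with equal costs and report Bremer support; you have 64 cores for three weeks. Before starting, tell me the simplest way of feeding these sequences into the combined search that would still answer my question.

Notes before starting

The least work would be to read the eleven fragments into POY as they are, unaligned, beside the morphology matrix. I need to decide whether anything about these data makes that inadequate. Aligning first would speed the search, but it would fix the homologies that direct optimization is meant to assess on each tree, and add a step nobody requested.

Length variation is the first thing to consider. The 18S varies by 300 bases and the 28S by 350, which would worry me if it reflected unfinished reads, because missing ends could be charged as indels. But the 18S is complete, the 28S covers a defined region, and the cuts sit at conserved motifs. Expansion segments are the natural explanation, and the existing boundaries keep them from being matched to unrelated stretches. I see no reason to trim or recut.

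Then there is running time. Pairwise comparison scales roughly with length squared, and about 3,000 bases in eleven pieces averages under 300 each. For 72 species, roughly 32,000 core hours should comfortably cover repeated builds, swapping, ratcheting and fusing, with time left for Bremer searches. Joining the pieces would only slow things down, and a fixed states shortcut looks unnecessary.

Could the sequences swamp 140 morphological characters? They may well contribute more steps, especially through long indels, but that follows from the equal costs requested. What matters more is what it would mean if an order survived. The morphology probably favours the traditional groups, and POY realigns unaligned sequences to suit each candidate tree. Bases that contradict an order under one alignment may be shifted to contradict it less under another. The combined result could therefore lean toward morphology while appearing to have molecular backing, even at equal costs. I can't predict the size of that effect, but it undermines this particular question enough to justify aligning first after all.

I'll align both genes to secondary-structure templates, which owe nothing to the morphological matrix, and load the confidently aligned regions as prealigned, with gaps as a fifth state. Only the ambiguous regions will remain under direct optimization, each as its own fragment, so that insertions in different helices are never matched. These go in with the unordered morphology at equal costs, followed by Bremer searches. A search of the fixed sites alone will show whether any surviving order conflicts with the ribosomal signal.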